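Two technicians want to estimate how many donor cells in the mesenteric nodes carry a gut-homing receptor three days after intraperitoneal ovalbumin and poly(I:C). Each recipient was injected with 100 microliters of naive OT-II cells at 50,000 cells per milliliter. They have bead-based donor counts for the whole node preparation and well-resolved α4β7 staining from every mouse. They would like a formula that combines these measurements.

Multiply each mouse's total donor count by its observed α4β7+ fraction, with no correction for transfer size.

To see why, let the nodes contain T donor cells, of which a fraction p express α4β7. The cytometer samples n donor cells and finds k positive. With representative sampling, the expected value of k is np. Thus k/n estimates p, and the desired count is T × k/n.

The underlying fraction can itself depend on the input N and the day t. Relative to a small transfer, write p(N, t) = p(5,000, t) + b(N, t). For inputs of 50,000 to 200,000 under this immunization, b is positive on day 3, despite the expectation from competition, and approaches zero by day 5. Such inputs would require a low-dose node group to estimate the early excess.

Here, N = 0.1 milliliter × 50,000 cells per milliliter = 5,000 cells. This is the reference dose, so b is zero by definition. Calculate T × k/n for each animal and summarize across mice as usual.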